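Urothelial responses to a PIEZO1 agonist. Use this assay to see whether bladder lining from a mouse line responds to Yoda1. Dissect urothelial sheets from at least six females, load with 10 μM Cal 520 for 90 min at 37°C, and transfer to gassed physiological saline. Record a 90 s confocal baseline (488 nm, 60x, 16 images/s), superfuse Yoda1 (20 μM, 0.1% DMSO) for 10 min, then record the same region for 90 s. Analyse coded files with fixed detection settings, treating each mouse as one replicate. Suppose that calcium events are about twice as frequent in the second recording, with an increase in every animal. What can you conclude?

Let's list what changes between our recordings besides Yoda1: the tissue has met DMSO, been illuminated once, and aged ten minutes. Pairing cancels differences between mice and regions, but not these, so could any of them double event frequency?

DMSO at 0.1% is usually well tolerated and is unlikely to do so. Laser injury can provoke calcium signals, but we have imaged for only 90 seconds before a ten-minute break. Damage sufficient to double activity would probably show as rising activity during baseline or persistently bright cells. With time, bleaching and dye loss tend to hide events at fixed thresholds. Recovery after transfer could increase activity, but a consistent doubling would require a markedly unsettled baseline. We should keep flow and temperature constant, since urothelium responds to both.

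Against these modest effects, we have an effective concentration of an agonist for a channel that urothelium expresses, and an increase in every mouse.

We can reasonably conclude that this line's female urothelium responds to Yoda1 with roughly twice as many calcium events, consistent with functional PIEZO1. A time-matched vehicle run would refine the effect size, while proving PIEZO1 dependence would take a knockout or knockdown.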